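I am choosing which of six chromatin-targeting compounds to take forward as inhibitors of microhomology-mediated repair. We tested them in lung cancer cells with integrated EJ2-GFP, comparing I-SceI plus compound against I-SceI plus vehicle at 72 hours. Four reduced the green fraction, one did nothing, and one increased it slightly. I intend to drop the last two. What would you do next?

Run all six compounds and vehicle without I-SceI before dropping any, alongside I-SceI wells at matching doses and times. A compound that makes the reporter fluoresce by itself can look inactive, or even stimulatory, while inhibiting repair. Evidence for this is limited to one drug and line, so check each of yours. Wherever background stays level, keep your reading. Wherever it climbs appreciably against the I-SceI signal, don't rely on subtraction, because the signals may not add. Retest that compound with non-replicating plasmids cut in vitro, using intact versions to correct for expression.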